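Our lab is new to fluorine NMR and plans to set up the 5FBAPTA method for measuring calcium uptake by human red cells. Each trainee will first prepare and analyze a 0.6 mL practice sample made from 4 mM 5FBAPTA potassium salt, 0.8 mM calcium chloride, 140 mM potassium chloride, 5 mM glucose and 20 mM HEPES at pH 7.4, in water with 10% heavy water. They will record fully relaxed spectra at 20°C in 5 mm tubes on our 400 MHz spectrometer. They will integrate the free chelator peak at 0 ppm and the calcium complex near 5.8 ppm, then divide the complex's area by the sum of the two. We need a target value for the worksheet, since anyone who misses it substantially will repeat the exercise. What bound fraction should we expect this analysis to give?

My starting point is that 5FBAPTA binds calcium one to one, so complete binding would give 0.8 ÷ 4 = 0.20. I need to see whether the chemistry or the spectrum would shift that.

The dissociation constant is around 0.5 µM, and the free chelator would be 4 − 0.8 = 3.2 mM. Free calcium is then about 0.5 µM × 0.8 ÷ 3.2 = 0.125 µM, a negligible part of the total. At pH 7.4 the chelator is largely deprotonated, potassium competes very weakly, and there is no added magnesium. Neither glucose nor HEPES will take appreciable calcium from it.

Exchange deserves a closer look, because calcium continually leaves one chelator and joins another, which could merge the peaks. Fluorine resonates near 376 MHz on this instrument, so their separation is 5.8 × 376, or about 2,200 Hz. Dissociation at 20°C should be on the order of a few hundred per second. Taking 300 per second, I get 300 ÷ π, or about 95 Hz, of extra width for the bound peak. The free peak broadens less because that state lasts longer. The complex will therefore look low and broad, but it remains well resolved and keeps its area, which is what the trainees measure.

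Next I wonder whether the two forms give equal signal per molecule. Each has two equivalent fluorines, so that factor cancels. Fully relaxed spectra remove unequal saturation, and an ordinary short pulse covers this separation almost uniformly. At these concentrations, adequate signal should be easy to accumulate.

Stray calcium from water or glass would raise the fraction, but even 10 µM adds only 0.01 ÷ 4 = 0.0025. The complications of red cells, such as ester loading, protein binding and calcium pumping, do not arise in this cell-free sample.

I would put 0.20 on the worksheet, corresponding to bound and free areas in a ratio of one to four. I am highly confident that correctly prepared samples will give this within ordinary pipetting and integration error.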